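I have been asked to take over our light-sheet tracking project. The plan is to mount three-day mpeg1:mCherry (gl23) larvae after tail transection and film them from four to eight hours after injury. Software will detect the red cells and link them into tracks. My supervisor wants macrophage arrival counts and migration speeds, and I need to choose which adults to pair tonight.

My first concern is whose tracks these will be. The gl23 line also marks some neutrophils, and my movies span their recruitment peak. Something like one red wound cell in four could be a neutrophil. That would raise both arrival counts and average speed. Light-sheet optics cannot help, since those cells really contain mCherry.

So I will pair gl23 with mpx:GFP (i114) and film double carriers in both channels through the full tail depth. Siblings with one transgene will give me thresholds and reveal bleed-through.

I will assign identities in slices, since projections can merge neighbors. Red-only tracks, R, are macrophages, even when they carry a green inclusion. Tracks with both colors throughout the cytoplasm, D, go with green-only tracks, G, as neutrophils. Only R enters my macrophage counts and speeds.

The overlap estimate comes from one laboratory, so I will calculate D/(R + G + D) over time in a fixed wound region. The movies also offer a check, because D cells should be quicker, rounder and straighter in their paths than R cells.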